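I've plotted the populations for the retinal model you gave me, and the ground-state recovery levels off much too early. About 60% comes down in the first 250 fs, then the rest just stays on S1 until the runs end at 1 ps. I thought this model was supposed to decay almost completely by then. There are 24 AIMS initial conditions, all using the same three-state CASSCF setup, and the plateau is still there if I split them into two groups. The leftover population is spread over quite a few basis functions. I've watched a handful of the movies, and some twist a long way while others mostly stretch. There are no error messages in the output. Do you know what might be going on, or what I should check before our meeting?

My best guess is that the remaining population is trapped in a nearly planar region of S1, which would fit the movies that mostly stretch. CASSCF can misplace the charge-transfer and covalent states of retinal models and distort the torsional barrier. Near-complete decay may therefore not hold for this setup, so check that the reference used the same method.

Before we meet, plot the reactive torsions, bond length alternation and S1/S0 gap for the surviving basis functions, weighted by population. Add the S2/S1 gap and total energy if you can.

If they stay planar with a large S1/S0 gap, it's trapping. Compare CASSCF with XMS-CASPT2 along a torsional scan. If the barrier survives, the slow component may be real, and extending a few runs to 2 ps will help show it. If it disappears, we need a better surface.

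If they twist to about 90 degrees and reach small gaps without transferring, look at the spawn log. A high coupling threshold, a cap on basis functions or a high minimum population to spawn (keep it at 0.01 or below) can block spawning, so rerun one case with those relaxed. In FMS90, also check that omax is about 0.4 to 0.6. A child must overlap its parent by more than omax and, after back-propagation, existing functions by less, so either extreme can reject useful spawns. If children appear but stay empty, try a smaller time step.

If the energy jumps, look for orbitals swapping out of the active space, and restart from before the jump with corrected orbitals.

Bring those plots and one movie of each kind, and hold off on more initial conditions.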